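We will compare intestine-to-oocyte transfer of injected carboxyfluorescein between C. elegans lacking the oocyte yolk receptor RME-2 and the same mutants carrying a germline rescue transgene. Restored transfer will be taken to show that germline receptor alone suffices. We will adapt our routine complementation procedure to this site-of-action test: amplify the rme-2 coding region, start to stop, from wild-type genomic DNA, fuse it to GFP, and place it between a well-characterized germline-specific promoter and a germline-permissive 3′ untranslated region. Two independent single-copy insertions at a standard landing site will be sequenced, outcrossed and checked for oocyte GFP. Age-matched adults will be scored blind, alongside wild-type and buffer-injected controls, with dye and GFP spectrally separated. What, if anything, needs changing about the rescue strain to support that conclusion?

Your conclusion needs the transgene to make working receptor in the germline and nowhere else that could affect transfer. Several possible failures are already covered. Sequencing and oocyte GFP will reveal a retained stop codon, a frame error or silencing. A tag that disabled the receptor would prevent rescue, so it would not mislead you about a positive result. Outcrossing two independent insertions makes a background mutation unlikely, while buffer controls and spectral separation keep GFP from being scored as dye.

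That leaves where the transgene is expressed. The promoter is germline-specific, but it is not the only regulatory DNA in the construct. Amplifying from start to stop on genomic DNA also brings along the native rme-2 introns. Introns can contain enhancers or internal promoters, and a germline-permissive 3′ untranslated region does not necessarily prevent somatic translation. In routine complementation this is harmless, because you only ask whether the gene restores function. Here it could carry over part of the native expression pattern that you are trying to exclude.

I do not know that these introns drive somatic expression, and RME-2 is known as an oocyte receptor. However, the dye must leave the intestine, cross the body cavity and pass the gonadal sheath before reaching an oocyte. A small amount of receptor acting along that route is precisely the alternative your experiment is meant to rule out, so its absence cannot be assumed.

Would your checks catch it? Both insertions contain the same introns and would share any such expression. Oocyte GFP shows that receptor is present there, but says nothing about other tissues, and weak single-copy expression could be missed against intestinal autofluorescence. You could therefore get convincing rescue in both lines with the site of action still unresolved.

Removing the native introns closes that gap cheaply. An entirely intronless transgene may express poorly in the germline, but generic synthetic introns can support expression without bringing rme-2 regulatory sequence with them.

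I would build the rescue from rme-2 cDNA, fused in frame to a germline-compatible GFP containing synthetic introns, and keep the rest of your design. Restored transfer in both lines would then support the conclusion that germline receptor suffices.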